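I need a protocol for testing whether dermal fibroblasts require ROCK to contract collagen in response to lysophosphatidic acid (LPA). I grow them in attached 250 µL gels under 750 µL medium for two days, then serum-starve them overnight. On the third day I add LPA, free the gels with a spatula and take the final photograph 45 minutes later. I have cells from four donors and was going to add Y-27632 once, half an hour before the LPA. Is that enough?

Yes, one pretreatment suits this experiment. A single early dose can mislead when contraction emerges after days of signaling between cells, as in fibroblast–monocyte gels, because the pathway may matter long after the drug goes in. Your response is triggered and measured within 45 minutes. The preceding days are drug-free preparation, and the inhibitor arrives just before the event you are asking about. Go ahead as planned.

1. For each donor, assign triplicate gels to four conditions: vehicle alone, LPA alone, Y-27632 alone, and Y-27632 with LPA. Spread the conditions across the plate.

2. Add 10 µL of 1 mM Y-27632 to the inhibitor wells. Counting both gel and medium, this gives about 10 µM. Give the remaining wells matched vehicle and incubate for 30 minutes at 37°C.

3. Photograph every gel with a scale in view to record its starting area. Exclude any that have already torn or detached.

4. Add your usual LPA dose or its carrier, and release the gels. Work in a fixed order at even intervals, because a few minutes make a difference in an assay this short.

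5. Return the plate to 37°C and photograph each gel 45 minutes after its release. Trace the outlines without knowing the treatments.

6. Calculate percent contraction as 100 × (area before release − final area) / area before release, and average the triplicates.

7. Within each donor, subtract the matching no-LPA value to obtain the LPA response with and without inhibitor. Compare these as four pairs, reporting the mean difference and its confidence interval.

8. Confirm that LPA increased contraction in the absence of inhibitor, and check viability in treated gels.

A smaller LPA response in healthy cells supports a role for ROCK. Because Y-27632 also affects some related kinases, confirmation with an unrelated ROCK inhibitor would strengthen that conclusion.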